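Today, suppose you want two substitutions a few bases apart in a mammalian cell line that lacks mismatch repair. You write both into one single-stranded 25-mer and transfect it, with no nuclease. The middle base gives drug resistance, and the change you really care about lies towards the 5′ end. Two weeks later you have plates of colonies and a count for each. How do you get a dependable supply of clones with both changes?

Sequence those colonies, and expect only about one in ten to have both. The cell may keep as few as eight nucleotides of your oligo, and an endonuclease, still unidentified, seems to remove the 5′ arm after annealing.

So where would you put protection? Most people say the end. But think of a flag on a rope. Reinforcing the tip is useless if someone cuts below the flag. You must reinforce the rope just beneath it.

If your outer change is at position k, keep it as DNA and make the three linkages from k to k+3 phosphorothioate. Leave the other linkages alone, and put a locked nucleic acid at the selected base, position 13. Retention can then approach nine in ten. Move that block three bases inward and expect to lose about half.

Those expectations rest on one position at one locus, so pilot against a plain oligo and compare doubly edited colonies per cell. And don't assume this works in repair-proficient cells, where repair usually erases both changes.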